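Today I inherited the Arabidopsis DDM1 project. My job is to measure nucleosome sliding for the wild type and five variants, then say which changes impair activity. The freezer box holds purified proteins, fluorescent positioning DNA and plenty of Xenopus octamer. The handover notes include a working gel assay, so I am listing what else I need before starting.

I need plant histones too. Frog octamers hold yeast INO80 back by more than an order of magnitude while its regulation looks normal, so a working assay proves little. Something similar could mask an activation defect in my variants, though I cannot assume DDM1 behaves that way. I will make a little all-Arabidopsis octamer, wrap both kinds in the same DNA, and follow wild-type sliding under identical, saturating, single-turnover conditions. Exponential fits will give me two rate constants. Unless they agree closely, I will run every variant on Arabidopsis nucleosomes.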